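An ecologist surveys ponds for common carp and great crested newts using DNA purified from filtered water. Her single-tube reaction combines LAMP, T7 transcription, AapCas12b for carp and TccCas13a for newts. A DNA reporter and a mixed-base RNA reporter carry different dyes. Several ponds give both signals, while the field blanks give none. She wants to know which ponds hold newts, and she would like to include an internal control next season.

**1. Do the double signals establish that newts are present?**

They do not yet. Carp DNA activates AapCas12b, which can cleave the RNA reporter as well as its own. Blanks contain nothing to activate it and therefore miss the error. Because this interference is not seen everywhere, she should first add only abundant synthetic carp target to her mixture and watch the newt channel.

She should also challenge every reporter with every activated enzyme at her assay temperature, with matching no-target controls. The Cas12b reactions need roughly 100 nM enzyme and guide, plentiful target and 1 µM reporter in amplification buffer.

**2. What should she change if carp alone gives a newt signal?**

She should detect newts with HheCas13a and poly(U), which escapes AapCas12b, and read carp with poly(T) DNA. A usable one-pot HheCas13a signal is not guaranteed, so she must screen primers and guides and demonstrate it first. Substituting BrCas12b would not help, since it also cuts RNA.

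TccCas13a with the mixed-base reporter is then limited to the internal control. Carp detection must itself validate a sample, and no signal anywhere means an invalid test. She can lower the poly(U) concentration if TccCas13a leaks into that channel. Had there been no crosstalk, TccCas13a could have remained her newt detector.

**3. What must she show before retesting the ponds?**

She starts with 80 nM of each enzyme–guide complex, 4 µM DNA reporter, 1 µM poly(U) and, for the control, 2 µM mixed-base reporter, for an hour at 56 °C. For blanks, single targets and all combinations, she calculates (signal − no-target signal) / (highest corrected signal in that channel).

The essential result is a baseline newt channel with abundant carp alone. Stray fluorescence that depends on active Cas12b and survives omitting Cas13a calls for another reporter.

Support for the three-channel format is limited to clean DNA. Crude water and scarce newt DNA against abundant carp need their own validation, and a new buffer, temperature or Cas12 requires another reporter screen.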